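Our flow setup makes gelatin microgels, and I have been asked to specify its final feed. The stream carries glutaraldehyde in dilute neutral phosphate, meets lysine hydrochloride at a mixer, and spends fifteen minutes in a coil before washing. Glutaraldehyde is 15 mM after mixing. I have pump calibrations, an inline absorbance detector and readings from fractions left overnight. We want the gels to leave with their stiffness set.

The usual choice is a very concentrated feed, approved from aged fractions, but those fractions have had hours to catch up. My coil allows minutes. Concentrating the hydrochloride also concentrates salt, which can slow the chemistry enough that 200 mM colors later than 20 mM.

I will run without gelatin to avoid scattering, setting lysine to 20, 50, 100, 150 and 200 mM after mixing, with pH and temperature fixed. One more run will combine 50 mM with 150 mM NaCl. If it behaves more like 200 mM, salt explains some of the lag.

For each run, I can stop the flow and follow blanked absorbance at 437 nm, counting time from mixing. High-dose fractions aged 24 hours and read in the same cell should agree on a single A∞. I will specify the feed with the highest A(15 min)/A∞.

I would guess near 50 mM, though that comes from limited solution evidence. Diffusion into gels and colorless products could both mislead me, so I will check outlet aldehyde directly and make sure stiffness stays steady after washing.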